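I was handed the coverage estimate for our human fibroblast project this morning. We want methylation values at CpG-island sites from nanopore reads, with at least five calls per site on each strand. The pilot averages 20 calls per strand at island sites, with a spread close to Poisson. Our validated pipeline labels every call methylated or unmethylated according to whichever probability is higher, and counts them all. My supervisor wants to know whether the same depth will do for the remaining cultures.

I will recommend keeping this depth, on the strength of the ordinary coverage calculation. For a Poisson mean of 20, the chance of fewer than five calls is the sum of exp(−20) × 20^j/j! for j from 0 to 4. That comes to about two sites in a hundred thousand.

I did consider whether islands need an extra allowance. They do when a pipeline throws out low-confidence calls before applying the minimum. Some sites are ambiguous in nearly every read, so they can vanish even at high depth, and a model built on the mean misses them.

Our pipeline counts every call, though. An uncertain call contributes to the five just as a confident one does, so total and usable calls are the same number. There is no filter loss to budget for. The mean I am using also comes from the islands themselves, and their spread fits the model.

I will send the estimate with the pilot's coverage histogram and book the remaining runs at 20x per strand.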